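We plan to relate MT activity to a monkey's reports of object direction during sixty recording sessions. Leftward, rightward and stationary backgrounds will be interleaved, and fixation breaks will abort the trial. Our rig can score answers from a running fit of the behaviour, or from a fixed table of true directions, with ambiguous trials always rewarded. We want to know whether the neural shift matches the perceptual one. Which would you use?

Most people would ask about the eyes following the background, but your fixation requirement deals with that. Look instead at the months of practice under an answer key that could disagree with what the subject sees. Wherever that disagreement has a consistent direction, experience teaches the subject to correct its answers, even if its perception never changes.

The fixed table is such a key. The monkey can learn a separate criterion for each background, shrinking the reported illusion while MT carries on as before. You would conclude that the neurons shift more than perception does. Free juice on ambiguous trials leaves this incentive intact, as would random juice or none, since mistakes on the scored trials still fall mainly one way.

Use the running fit, provided it separates two kinds of bias. Give each moving background its own perceptual shift, fix the stationary background's at zero, and let all three share a decision bias. Begin each day at prior means from earlier sessions, and update after every trial once all conditions have appeared. Reward "right" when the direction lies to the right of that background's estimated shift, and "left" otherwise. Keep the shared term out of the boundary, so that a mere preference for one target still costs juice.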